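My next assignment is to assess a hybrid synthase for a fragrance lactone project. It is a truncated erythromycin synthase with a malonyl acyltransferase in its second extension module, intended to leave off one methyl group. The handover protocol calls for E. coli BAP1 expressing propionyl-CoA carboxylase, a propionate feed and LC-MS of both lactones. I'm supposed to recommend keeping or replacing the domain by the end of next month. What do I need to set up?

What stands out is that the protocol boosts methylmalonyl-CoA, through propionate and the carboxylase, while doing nothing for the malonyl-CoA that my new domain needs. In propionate-fed E. coli, a swapped synthase can make mostly methyl product and still prove usable once malonyl-CoA supply is raised. That hasn't been established for my synthase and strain, so I'll test their response before blaming the domain.

First, I'll give the host Rhizobium trifolii matC to import malonate and matB to join it to CoA, integrating them under lacUV5 downstream of ompW. Native malonyl-CoA synthesis can stay as it is. I won't restrict biotin, which propionyl-CoA carboxylase needs.

Second, I'll set up six cultures of that strain. As starting conditions, I'll dilute overnight cultures 1:100 into EZ-rich medium, grow at 37 °C to an OD600 of roughly 0.6, and cool to 18 °C. All six get 0.1 mM IPTG and 20 mM propionate, and three also get 20 mM disodium malonate at neutral pH.

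Third, after six days of shaking, I'll record growth, quantify both lactones and work out the desmethyl-to-methyl molar ratio. I need the titres too, because a ratio can improve without my getting any more of the lactone I want.

Fourth, I'll let the comparison set the next move. More desmethyl lactone and a higher ratio mean that malonate stays in the recipe. A fall in methyl lactone alone sends me to growth and methylmalonyl-CoA supply. No change means measuring malonyl-CoA, by LC-MS or with the RppA reporter. If the pool has grown, I'll investigate the enzyme. If it hasn't, I'll try changing MatBC expression or the malonate dose.

I'll label every result with its host and feed, and write my recommendation once the supplemented cultures are in. Building the host goes first on the calendar.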